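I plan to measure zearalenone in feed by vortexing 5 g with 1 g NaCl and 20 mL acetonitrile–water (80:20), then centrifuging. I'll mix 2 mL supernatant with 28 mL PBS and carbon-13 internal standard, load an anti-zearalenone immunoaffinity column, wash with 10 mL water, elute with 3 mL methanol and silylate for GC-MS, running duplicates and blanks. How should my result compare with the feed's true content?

Aqueous acetonitrile extracts zearalenone well, and the antibody column removes most of the feed matrix. Too much acetonitrile could weaken antibody binding, but diluting 2 mL to 30 mL leaves only about 5–6%, which these columns normally tolerate. You also add the carbon-13 standard before loading. Any breakthrough would remove labelled and native zearalenone in the same proportion, leaving their ratio unchanged. The same correction covers losses during washing, elution, silylation and injection.

The standard corrects only from the point at which it is added, so the calculation still relies on efficient extraction and the right extract volume. Your aliquot nominally represents 0.5 g of feed. If the salt separates an acetonitrile-rich upper layer, sample that layer and use its volume in place of 20 mL. Duplicates will show your repeatability, and blanks will reveal contamination.

For a well-mixed sample within the calibration range, your result should be close to the true zearalenone content, with no meaningful bias from acetonitrile carried onto the column.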